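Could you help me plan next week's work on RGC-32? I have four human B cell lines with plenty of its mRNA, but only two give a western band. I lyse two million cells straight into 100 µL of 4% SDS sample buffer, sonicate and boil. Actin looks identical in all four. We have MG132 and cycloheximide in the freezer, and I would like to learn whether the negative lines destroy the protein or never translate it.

The customary next move is to add those inhibitors, but changes below your detection limit would be invisible. Even 4% SDS can underreport RGC-32 while actin looks perfect. Including 300 mM NaCl can reveal it in apparently negative lines and strengthen it in positive ones. The evidence is qualitative, so measure the gain yourself.

1. Remake your buffer, replacing 0.6 mL of water per 10 mL with 5 M NaCl.
2. Take two equal, washed pellets from each line. Lyse one in each buffer, keeping your volume, sonication and boiling unchanged.
3. Blot equal cell equivalents side by side, and measure whole, unsaturated bands against actin.
4. If salt helps repeatedly, use it for everything and check the band by knockdown. Otherwise, keep your buffer and report "undetectable under the conditions tested."

If a band emerges but remains weak for its mRNA level, run both inhibitor experiments using the salted buffer. Include MYC as a short-lived control and finish before cells start dying. Scarce, stable protein that fails to accumulate with MG132 points indirectly to reduced translation.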